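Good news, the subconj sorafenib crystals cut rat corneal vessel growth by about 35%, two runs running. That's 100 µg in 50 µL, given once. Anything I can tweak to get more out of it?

I'd cut the volume first. For a rat, 50 µL is a lot, and a compact crystal depot can deliver more to the cornea, probably because less drug is lost to conjunctival blood vessels, lymphatics and leakage. The gain for sorafenib needs testing.

1. Give the same 100 µg in 5 to 10 µL, checking that the thicker suspension passes your needle and assaying what comes out. Inject slowly and wait 20 to 30 seconds before withdrawing.
2. Place it near the limbus beside the injury on the day of induction, or split it between opposite sides for a central burn.
3. Inspect the depot at necropsy. If plenty remains, dissolution is probably limiting, so try smaller crystals. If it's gone, try 200 µg or redose midway.

Run the smaller volume alongside your current regimen and vehicle, with masked scoring. Check epithelial healing with fluorescein as exposure rises, since VEGF inhibition can slow it.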